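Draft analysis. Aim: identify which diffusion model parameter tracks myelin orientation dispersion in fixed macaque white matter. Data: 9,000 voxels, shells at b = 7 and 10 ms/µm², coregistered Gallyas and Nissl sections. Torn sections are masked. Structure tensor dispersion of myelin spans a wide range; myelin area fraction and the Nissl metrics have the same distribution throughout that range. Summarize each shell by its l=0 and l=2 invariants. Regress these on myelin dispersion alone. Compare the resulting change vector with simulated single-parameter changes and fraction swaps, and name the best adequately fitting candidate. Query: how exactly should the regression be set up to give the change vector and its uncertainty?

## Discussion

Using dispersion alone would mislead you if myelin amount or cellularity changed along with it, because their effects would enter the slope. You say their distributions are the same throughout the range, so omitting them should cost only some precision. Tears could imitate dispersion, but they are masked. Histological noise and misregistration could flatten a real relationship, though your wide range limits that, and random predictor error shrinks all slopes by a common factor, preserving the vector's direction. I'm therefore comfortable with the single predictor.

Build a 9,000 by 4 response matrix holding the l=0 and l=2 invariants for both shells, using exactly the same normalization and any transformation as in your simulations. The design matrix has a column of ones and a column of mean-centered myelin dispersion. Fit all four responses by ordinary least squares. The intercepts give the baseline signal around which to simulate, and the four slopes, multiplied by a modest step such as one standard deviation of dispersion, give the change vector.

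For independent voxels, the slope covariance would be the 4 by 4 residual covariance divided by the sum of squared centered dispersion values. Neighboring voxels are correlated, so that would be too optimistic. Instead, resample spatial blocks larger than the residual correlation length, refit, and take the covariance of the scaled slopes. Keep the full matrix, since errors in the invariants covary.

Go ahead with that regression, fitting each candidate's magnitude and judging its mismatch by Mahalanobis distance under this covariance. If the model's orientation dispersion parameter is the match, as I'd expect, both l=0 slopes should be near zero and both l=2 magnitudes should fall, whereas fraction swaps and diffusivity changes would generally move l=0 too.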